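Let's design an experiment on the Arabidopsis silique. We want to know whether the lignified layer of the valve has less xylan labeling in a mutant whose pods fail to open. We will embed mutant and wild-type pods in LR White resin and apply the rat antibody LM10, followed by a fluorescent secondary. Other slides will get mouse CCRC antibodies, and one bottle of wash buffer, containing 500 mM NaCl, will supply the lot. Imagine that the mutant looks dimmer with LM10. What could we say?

The brightness you record comes from whatever antibody remains after washing, so it reflects the buffer as well as the wall. In Arabidopsis LR White sections, rat LM and JIM antibodies bind less consistently with 500 mM NaCl washes, however handsome the CCRC slides look. Our dim mutant could be a labeling failure.

So wash the LM10 slides, and dilute their secondary, in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. That gives readable labeling. Before believing any high-salt image, run about three slides of adjacent, known positive sections at each salt level. Match lots, dilutions, times and exposure, include no-primary controls in both, and repeat another day.

Yes, at the back? "Do we actually know why that happens?"

Not for certain. Salt is the likely culprit, perhaps loosening the primary or impairing the anti-rat secondary, but run and lot variation haven't been excluded, and the benefit of lowering it isn't settled. You can act without the mechanism. If 100 mM gives stronger or steadier specific signal, relabel both genotypes in it.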